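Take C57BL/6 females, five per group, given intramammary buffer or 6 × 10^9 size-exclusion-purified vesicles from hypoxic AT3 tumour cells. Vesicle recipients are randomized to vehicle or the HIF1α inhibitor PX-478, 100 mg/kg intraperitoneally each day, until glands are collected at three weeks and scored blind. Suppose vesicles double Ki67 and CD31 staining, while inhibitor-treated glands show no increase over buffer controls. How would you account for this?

We are tempted to draw an arrow from vesicles through HIF1α to proliferation and new vessels, but let's first look at the dose. PX-478 at around 100 mg/kg belongs to short tumour-treatment courses, typically about five days, where it is already near the tolerated limit. We are giving it for 21 days, roughly 2,100 mg/kg in total, so weight loss and systemic illness are likely.

We also have a different tissue. Many tumour grafts grow largely independently of ovarian cycling, whereas normal mammary proliferation depends on it. A mouse losing weight can stop cycling, leaving her glands quiescent and reducing their angiogenic drive. Mammary Ki67 can vary severalfold across the cycle, easily enough to hide a doubling. CD31 should respond more slowly, but three weeks of illness could also prevent vessel growth.

Does landing at the buffer level reassure us? If the drug halves the baseline and vesicles still double it, we land exactly there. Without a buffer-plus-drug group, that looks identical to complete blockade.

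So we can conclude that the vesicle preparation increases both markers, but general suppression by prolonged high-dose PX-478 is the leading explanation for the apparent rescue. HIF1α dependence remains possible and unproven. We should check weights, oestrous cytology and uterine size, then cross buffer or vesicles with vehicle or a tolerated dose shown to inhibit HIF1α targets. Losing the vesicle response in healthy, stage-matched mice with an intact baseline would support a specific block.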